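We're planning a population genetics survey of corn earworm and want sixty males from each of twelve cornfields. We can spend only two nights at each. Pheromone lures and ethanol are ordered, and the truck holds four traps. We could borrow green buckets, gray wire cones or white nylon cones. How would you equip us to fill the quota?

Those options would carry the same scent but look very different. Where an animal uses sight as well as smell to reach a source, a target that merges with the background tends to get fewer arrivals. Green plastic and gray wire stand out poorly against corn at night, so either could leave you short when it's time to move on.

Earworm males probably respond to brightness contrast. I would take the wire cones and dress both cone and collector in white cheesecloth, tied separately so the collector lifts off. Keep the entrance and funnel unobstructed, center the lure in the entrance, and choose spots where leaves won't hide the trap. Budget for about 40 percent more than bare wire, though the gain varies and can be far larger.

Wrapped cones may beat white nylon too, but that evidence is thin. Before leaving, try wrapped, bare and nylon cones in replicated blocks near home, with identical lures and nightly rotation, and pack whichever takes the largest share.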